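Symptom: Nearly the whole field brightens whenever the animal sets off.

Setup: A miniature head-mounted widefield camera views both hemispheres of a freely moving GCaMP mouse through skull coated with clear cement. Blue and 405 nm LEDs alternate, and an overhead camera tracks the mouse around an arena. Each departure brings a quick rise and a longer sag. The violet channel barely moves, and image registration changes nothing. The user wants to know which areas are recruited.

Cause: These images form from light that passes blood vessels on its way into and out of cortex. Less blood means a brighter image, so running can give a fast rise and slow decline without any calcium indicator. Constriction of overlying vessels may explain the rise, although this is unconfirmed. Violet light is absorbed differently and reaches different depths, so its flatness proves little.

Check: Mount the same camera on GFP-only mice with matching skull preparation and expression pattern. Apply identical correction, compute (F − F0)/F0 against the resting baseline F0, and compare departures of similar speed by region. Any early or late deflection in GFP estimates the surviving artifact, which can rival calcium responses.

Remedy: Calculate GCaMP minus GFP, bootstrapping mice and then departures. The subtraction is approximate, so accept only clear excesses. Replacing bone with glass largely removes the fast artifact, but the slow one remains. Evidence on 405 nm failure is limited, and you can keep any correction that flattens matched GFP traces. Until then, report the neural contribution as undetermined.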